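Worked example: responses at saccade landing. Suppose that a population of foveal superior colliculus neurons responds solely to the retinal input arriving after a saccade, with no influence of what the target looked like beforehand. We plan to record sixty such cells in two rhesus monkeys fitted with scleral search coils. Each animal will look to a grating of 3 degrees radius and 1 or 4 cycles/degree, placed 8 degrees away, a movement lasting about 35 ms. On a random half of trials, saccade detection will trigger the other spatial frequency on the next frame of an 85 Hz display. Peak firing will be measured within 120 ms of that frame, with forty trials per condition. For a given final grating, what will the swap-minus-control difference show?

The difference should be about zero, because both conditions present the same grating at landing.

That could fail if the swap changed the eye movement, and therefore the retinal input. However, visual signals need roughly 50 ms or more to affect the eyes, and this saccade lasts only 35 ms. The next frame comes within 12 ms of detection, normally before landing. Any later change in drift must wait for that visuomotor delay and then another 40–50 ms or so to affect firing, leaving little opportunity to alter the initial peak.

With controls aligned to the equivalent frame, the sixty differences will therefore scatter around zero.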